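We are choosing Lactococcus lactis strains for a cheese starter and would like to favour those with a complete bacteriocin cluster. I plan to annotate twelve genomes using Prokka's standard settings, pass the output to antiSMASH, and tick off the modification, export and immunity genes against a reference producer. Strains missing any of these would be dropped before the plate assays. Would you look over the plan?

Change what goes into antiSMASH before you reject anything. Standard Prokka omits a protein-coding gene when it overlaps an RNA prediction, even a tRNA on the complementary strand. Should that occur in one of your clusters, a complete set of genes would look incomplete and you would discard a useful candidate.

1. Gather plain nucleotide FASTA files for all twelve strains and the reference producer.
2. For each, run `antismash --taxon bacteria --genefinding-tool prodigal --output-dir starter01 starter01.fasta`, changing the names as you go.
3. Fill in your checklist from these results, identifying genes by their protein matches and their neighbours.
4. For every unticked box, search that genome with the reference protein using tblastn.
5. If a gene has close homologues but is missing from the Prokka version, tick it and record the discrepancy.

The checklist will tell you which strains carry the genes, and the plates will tell you which inhibit the indicator. Send forward every strain whose cluster is complete in the DNA.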